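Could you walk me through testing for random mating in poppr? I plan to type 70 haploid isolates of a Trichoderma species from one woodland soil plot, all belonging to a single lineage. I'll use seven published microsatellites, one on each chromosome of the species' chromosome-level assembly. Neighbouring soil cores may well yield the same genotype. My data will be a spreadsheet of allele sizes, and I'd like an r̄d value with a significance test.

The standard procedure suits your data. The panel needs trimming when separately named markers overlap or sit close together, because they are then tightly linked and likely to nudge r̄d toward apparent clonality. Your seven lie on seven different chromosomes, so they already meet the assumption of unlinked loci.

1. Import the spreadsheet as haploid data, and check missing calls and allele binning. Convert it to a genclone object, here called `x`.
2. Count multilocus genotypes across all seven markers with `mlg(x)`.
3. Run `cc <- clonecorrect(x, strata = NA)`. This keeps a genotype recovered from several cores from being counted repeatedly.
4. Run `ia(cc, sample = 999)`. It compares your r̄d with values obtained by shuffling alleles independently at each locus.
5. Report r̄d, its P value, and the numbers of isolates and genotypes. Give the chromosome assignments in your methods.

A significantly positive value is evidence against random mating in this plot, while a nonsignificant one means that you cannot reject it. Keep all seven markers and run the test as usual.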